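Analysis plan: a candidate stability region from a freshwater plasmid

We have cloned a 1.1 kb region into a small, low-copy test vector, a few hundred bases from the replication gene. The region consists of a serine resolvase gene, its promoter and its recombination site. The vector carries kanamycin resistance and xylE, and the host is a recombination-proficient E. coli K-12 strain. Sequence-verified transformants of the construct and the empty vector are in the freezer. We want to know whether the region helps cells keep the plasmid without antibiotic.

The first decision is whether the direct clone is a fair test. It can be misleading when the insert is a type IA partition cassette, because ParB loads at parS, spreads along the DNA and can silence nearby replication or selection genes. Such a cassette calls for flanking lac operators and lacIq on the backbone. This insert, however, encodes only a resolvase, which acts at its recombination site to separate plasmid multimers. There is no spreading protein to confine, so we will use the existing constructs in an ordinary retention assay.

1. We will confirm that this host rapidly loses the empty vector without selection. A vector that is already stable leaves no room to detect improvement.
2. We will grow three independent cultures of each strain with kanamycin, wash the cells and take the generation 0 samples.
3. We will passage the cultures without antibiotic. Each 1,000-fold dilution followed by regrowth to the same density gives about ten generations.
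4. At 0, 20 and 40 generations, we will spread dilutions on nonselective agar.
5. We will spray the colonies with catechol and score yellow ones as plasmid-bearing. Before spraying, we will replicate a subset of plates onto kanamycin to check that color agrees with resistance.
6. We will calculate retention as plasmid-bearing colonies divided by all colonies, and report each culture's value alongside the mean. The culture is the unit of replication.

Consistently higher retention than the empty vector will count as stabilization. Similar loss from both strains will mean that the region gives no detectable benefit on this vector under these conditions. Because baseline loss and stabilization vary between species, any test in another host will include its own empty-vector control.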